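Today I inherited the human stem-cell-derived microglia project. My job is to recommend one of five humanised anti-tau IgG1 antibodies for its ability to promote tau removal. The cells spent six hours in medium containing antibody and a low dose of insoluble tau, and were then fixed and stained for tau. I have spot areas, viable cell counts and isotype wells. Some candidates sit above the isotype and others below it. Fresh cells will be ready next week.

My first instinct is to recommend whichever antibody put the most tau in the cells. But they had six hours to degrade it too, so I am looking at leftovers. In primary mouse microglia, effective antibodies can leave about half the control staining, while losing Fcγ receptor binding can leave about double. My brightest candidate might simply deliver tau that never gets cleared.

That pattern has thin support, and I cannot assume it holds for human cells and human IgG1. I need to establish the direction here.

Today I will calculate R, each candidate's above-background spot area per viable cell divided by the isotype's. Next week I will repeat the assay with human Fcγ receptor blockade and, if available, effectorless versions with the same variable domains. I will detect tau at a distant epitope to limit masking.

If the dim wells rebound, I will rank by 1 − R across doses and three preparations. If they stay dim, I will check masking and measure tau loss from the medium to investigate blocked uptake before recommending anything.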